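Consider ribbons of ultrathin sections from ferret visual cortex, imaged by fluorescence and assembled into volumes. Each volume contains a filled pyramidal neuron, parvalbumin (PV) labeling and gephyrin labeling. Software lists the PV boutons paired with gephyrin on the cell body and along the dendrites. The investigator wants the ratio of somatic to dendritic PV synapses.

A synapse enters the list only if its marker is detected. With N true synapses, detection probability p and F chance matches, the expected count is C = pN + F. After removing F:

observed ratio = true ratio × p(soma)/p(dendrite).

Detection cancels only when both probabilities match. For gephyrin at mouse cortical PV synapses, expect roughly 0.7–0.8 on somata and 0.9 on dendrites. The ratio then falls short by about a tenth to a quarter, however many cells are counted. Those values are thinly supported and cannot be assumed for ferrets.

The equation tells us what to do. First, remove gephyrin from the definition: count touching PV boutons that contain synapsin and appose GABA-A receptor α1 on the cell, initially allowing a 0.15 µm gap. Second, estimate F by offsetting the receptor image. Third, since α1 may be incomplete too, identify synapses independently by electron microscopy and measure p, the fraction recovered, separately on somata and dendrites. Finally, calculate N = (C − F)/p for each compartment and take their ratio.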